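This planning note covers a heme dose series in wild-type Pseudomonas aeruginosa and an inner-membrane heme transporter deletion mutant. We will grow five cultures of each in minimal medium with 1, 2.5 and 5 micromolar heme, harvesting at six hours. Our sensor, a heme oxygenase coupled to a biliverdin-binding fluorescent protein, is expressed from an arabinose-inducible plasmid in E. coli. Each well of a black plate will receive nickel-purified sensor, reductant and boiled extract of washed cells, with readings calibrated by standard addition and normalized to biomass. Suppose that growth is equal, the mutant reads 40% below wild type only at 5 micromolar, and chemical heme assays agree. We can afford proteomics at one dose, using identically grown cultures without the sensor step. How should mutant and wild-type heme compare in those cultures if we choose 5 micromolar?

My starting expectation is that the mutant will again contain less heme, but I need to check whether dropping the sensor changes anything that produced the difference.

A heme oxygenase expressed inside Pseudomonas would consume heme and could create a deficit in a strain with limited uptake. Here, though, the sensor is made in E. coli, purified and added to boiled extract. The Pseudomonas cells never encounter the plasmid, arabinose or sensor while alive, so omitting that step cannot change their physiology.

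Could the difference arise in the measurement? Endogenous biliverdin or unequal quenching might distort fluorescence. However, standard addition addresses differences in response between extracts, and the chemical heme assays independently agree. Equal growth and normalization to biomass also make a difference in harvested material an unconvincing explanation.

I wonder next about location. Washed cells can retain heme on their surface or in the periplasm, so the cytoplasmic deficit need not equal the measured one. That limits what I call the quantity, which is total cell-associated heme, but it gives me no reason to expect a different value in identical cultures.

Is it troubling that the gap appears only at 5 micromolar? Synthesis and residual uptake could keep the strains similar at lower doses, with the transporter's contribution showing only at higher supply. I cannot establish that mechanism from these results, but the prediction does not depend on it. The proteomics uses the same dose, medium and six-hour harvest, so there is no extrapolation in concentration or time.

I would therefore choose 5 micromolar and proceed as planned. I expect the mutant to contain about 40% less cell-associated heme per unit biomass than wild type. I am highly confident of the direction, with the exact size subject to ordinary variation between cultures.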